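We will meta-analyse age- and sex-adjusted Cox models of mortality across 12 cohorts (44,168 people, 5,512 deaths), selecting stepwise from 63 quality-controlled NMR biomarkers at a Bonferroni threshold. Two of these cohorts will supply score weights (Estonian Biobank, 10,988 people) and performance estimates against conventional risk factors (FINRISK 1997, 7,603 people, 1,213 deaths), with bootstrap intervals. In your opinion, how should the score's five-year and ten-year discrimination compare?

The signal begins as a single baseline blood sample, reflecting both lasting physiology and illness present at the time. NMR converts this into concentrations, selection retains a subset, Estonian weights combine them, and FINRISK deaths test the resulting ranking. Information can be lost or spuriously added along that route.

At selection, FINRISK contributes 1,213 of 5,512 deaths, about 22%, so its chance associations can influence which markers survive. The validation is therefore not wholly independent, and bootstrapping a fixed score will not reveal that optimism. To matter, however, noise would have to account for an appreciable part of the panel. With only 63 candidates, a Bonferroni threshold and 78% of deaths coming from elsewhere, that is unlikely. Chance may exchange one correlated marker for another, but such substitutes carry much the same information. The weights are then fitted in Estonia, which leaves most FINRISK-specific noise behind. A rough expectation for the remaining inflation is a few thousandths in the C-statistic, affecting both horizons.

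At follow-up, the transient part of the signal fades. Markers of inflammation, wasting and existing disease are most informative about early deaths, and later deaths increasingly arise from conditions that began after sampling. This should lower ten-year discrimination, but only modestly, because the ten-year outcome includes the first five years, metabolic risk partly persists, and age remains strongly predictive wherever it is included.

Discrimination should therefore be similar at the two horizons, probably slightly higher at five years, by roughly 0.01 to 0.02 in the C-statistic, with a wider interval because there are fewer deaths. With age and sex handled alike, the score will probably outperform conventional factors by a few hundredths at both. The cohort overlap should be disclosed, but is unlikely to alter either comparison.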